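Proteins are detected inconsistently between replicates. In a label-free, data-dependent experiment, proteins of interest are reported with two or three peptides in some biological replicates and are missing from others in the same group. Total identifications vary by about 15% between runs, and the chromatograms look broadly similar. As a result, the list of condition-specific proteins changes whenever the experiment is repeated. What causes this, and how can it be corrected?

The likeliest cause is stochastic precursor selection. Data-dependent acquisition fragments only the most intense ions in each cycle, so proteins with two or three weak peptides are identified in some runs and missed in others. Calling these proteins condition-specific turns chance detection into apparent biology.

To check, extract the precursor chromatograms for several missing peptides in Skyline. A peak at the right mass and retention time means the peptide was present but unidentified. If there is no peak and the whole run is weak, suspect loading or sensitivity, which could also contribute to the 15% spread. Three injections of one pooled digest will help: similar dropout implicates acquisition, while much better agreement points to preparation or biology.

Start by reprocessing all files together with match between runs, using FragPipe with IonQuant or MaxQuant. Compare normalised intensities, keeping proteins quantified in about 70% of replicates in at least one group, and test with limma or MSstats at 5% FDR. Avoid replacing missing values with zero, and distrust hits that depend on imputation. The proDA package is useful because it models dropout directly. List proteins found throughout one group and never in the other separately, as candidates for confirmation.

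For the next experiment, measure peptide concentration after cleanup, load equal amounts and use at least four or five biological replicates. Randomise the run order and inject a pooled control every six to eight runs. If that control declines, check the spray, column and calibration. Dynamic exclusion of about 30 seconds is a reasonable starting point for limiting repeat sequencing.

The most effective change is usually data-independent acquisition, which fragments everything within the chosen mass range and leaves far fewer gaps. You can try it on leftover digests. If only a few dozen proteins matter, or they remain near the detection limit, use parallel reaction monitoring with two or three unique peptides each.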